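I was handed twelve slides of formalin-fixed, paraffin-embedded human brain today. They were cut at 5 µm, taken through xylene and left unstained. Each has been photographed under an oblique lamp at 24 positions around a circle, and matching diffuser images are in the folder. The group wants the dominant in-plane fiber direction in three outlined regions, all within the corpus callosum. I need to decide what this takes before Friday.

These images arise because fibers scatter light mainly perpendicular to their length, so pixels brighten and dim as the lamp circles. Dewaxing weakens that signal enough to bury gray matter orientations in noise, so for cortex I would want sections still in paraffin. My regions are all callosal white matter, however, which stays measurable after xylene. I will use the existing scans. I will divide each image by its blurred, normalized diffuser image, find peaks roughly 180° apart, and take each pair's mean angle, modulo 180°, as the orientation.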